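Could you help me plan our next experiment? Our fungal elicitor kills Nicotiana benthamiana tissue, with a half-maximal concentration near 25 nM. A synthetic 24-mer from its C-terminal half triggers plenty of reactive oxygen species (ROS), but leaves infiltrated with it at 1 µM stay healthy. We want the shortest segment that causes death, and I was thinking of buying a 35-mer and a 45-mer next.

Your 24-mer has only been tested as a free peptide, a format that can trigger ROS yet miss death. Before buying more, purify that segment, a version with four native residues on each side, and truncations as His-tagged maltose-binding protein (MBP) fusions. Infiltrate them uncleaved at 1 µM beside MBP and the full-length fusion. Trust a negative only when an intact fusion repeatedly resembles MBP while a longer one kills. Include the free 24-mer to check the format effect, which is known from only one family. Keep peptides for ROS mapping.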